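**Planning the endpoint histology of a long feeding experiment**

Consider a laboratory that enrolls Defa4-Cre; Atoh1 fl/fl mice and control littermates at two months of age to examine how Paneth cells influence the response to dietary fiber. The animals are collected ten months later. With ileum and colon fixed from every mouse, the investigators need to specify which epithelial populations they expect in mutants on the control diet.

The phenotype of this cross broadens with age while remaining confined to the small intestine. Mice enrolled with selective Paneth loss may therefore finish with general secretory deficiency, and a prediction based on the driver's name will miss whole lineages.

Make two lists, one of the driver's intended targets and one of the lineages requiring the deleted gene. Use the second as the possible extent of late loss wherever the driver operates. Here, expect year-old ileum to consist largely of enterocytes, with few or no Paneth, goblet, or enteroendocrine cells. Ileal tuft cells need their own assessment because Atoh1 can be dispensable for them. Colonocytes and colonic goblet, enteroendocrine, and tuft cells should persist.

Validate at both enrollment and endpoint. Count lysozyme, MUC2, chromogranin A, and DCLK1 positive cells per crypt-villus unit against controls matched for age and diet. Then interpret dietary effects according to all the populations actually missing.

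These expectations rest on scant, qualitative evidence from TNF-overexpressing mice. Each colony needs its own time course, and other drivers or brief inducible deletions need not behave similarly.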